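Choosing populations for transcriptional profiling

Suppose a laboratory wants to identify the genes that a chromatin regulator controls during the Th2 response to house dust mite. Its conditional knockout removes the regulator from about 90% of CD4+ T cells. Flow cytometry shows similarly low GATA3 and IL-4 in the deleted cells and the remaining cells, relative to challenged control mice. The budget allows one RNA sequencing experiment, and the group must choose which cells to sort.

The usual design compares deleted and undeleted cells from the same mouse, but here the reference population has also failed to differentiate. Developing Th2 cells depend on one another's IL-4, and a competent tenth may supply too little. Sequencing two stalled populations could miss much of the program that requires the regulator, and wrongly suggest that it has no intrinsic role. Comparing separate animals instead confounds genotype with cytokine exposure.

The samples should come from mixed bone marrow chimeras. With mutant share m and deletion efficiency d, the expected gene-sufficient fraction is 1 − md. An equal mixture of congenically distinct mutant and wild-type marrow thus raises it from 10% to 55%.

Challenge follows at least eight weeks of reconstitution. Because the cytokine explanation is unproven and no mixture guarantees rescue, confirm by cytometry that wild-type donor cells respond strongly before paying for libraries. If they do not, decrease m. Then sort both donors from each animal, exclude host cells and analyze the samples as pairs. Differences that persist are cell-intrinsic, although they need not be direct targets.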